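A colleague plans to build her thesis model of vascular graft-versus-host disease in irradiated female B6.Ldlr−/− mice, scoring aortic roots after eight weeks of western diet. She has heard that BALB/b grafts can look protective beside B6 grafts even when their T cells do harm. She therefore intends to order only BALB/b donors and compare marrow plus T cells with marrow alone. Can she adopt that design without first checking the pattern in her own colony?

Her comparison is the right one to try first, but she needs the check, since laboratories do not all get the same result.

Adding BALB/b T cells to BALB/b marrow enlarges early plaques in these recipients, females included, whereas B6 T cells added to B6 marrow have no detectable effect. Even so, BALB/b grafts can leave less plaque than B6 grafts done in another run. That gap might come from the donor's genetic background, from differences between runs, or from the way mismatch affects engraftment and immune recovery.

The check fits inside her first experiment. She should transplant one cohort with marrow from each donor, with and without that donor's T cells, and record plaque, cholesterol and chimerism. The two marrow-only groups will show whether she has a baseline gap, though they cannot tell strain from mismatch. For each donor, she then subtracts mean plaque with marrow alone from mean plaque with T cells.

She should add B6 donors to the order, and credit alloreactivity only if the BALB/b increase exceeds the B6 increase.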